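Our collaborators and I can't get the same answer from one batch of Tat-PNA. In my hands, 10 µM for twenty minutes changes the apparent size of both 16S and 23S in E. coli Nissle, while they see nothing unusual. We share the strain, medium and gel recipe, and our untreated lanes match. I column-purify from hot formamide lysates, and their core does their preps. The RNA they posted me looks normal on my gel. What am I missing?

My best bet is your hot formamide lysis. In Tat-PNA-treated Salmonella it shifts 16S and 23S despite column cleanup, while mild lysozyme lysis gives normal bands, and Nissle may well behave alike. Their RNA running normally on your gel also points to extraction, so ask how the core lyses cells.

There are three possibilities, likeliest first:

- Carryover of cationic conjugate bound to rRNA, plausible but unproven, should give slower bands or material in the wells. Re-extract some affected RNA with TRIzol and chloroform. If the bands return to normal, it was intact all along.
- Cleavage during hot lysis should give smaller bands that persist after re-extraction. Gentler lysis should prevent it.
- Your cells may get a different effective dose, since these conjugates stick to plastic. Compare cell density and stock handling, and use low-binding tubes.

To settle it in a day, split one treated culture between your method and lysozyme, using the same columns. For the latter, stop with RNAprotect, pellet and resuspend in 0.5 mg/mL lysozyme in TE (pH 8.0) for 5 minutes at room temperature. Add 3.5 volumes of RLT, then ethanol to 60%. Include scrambled Tat-PNA, which should shift too, whereas free Tat can miss the artifact.

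Alongside, spike an equivalent amount of Tat-PNA into untreated cells already in formamide, then heat and purify as usual, with an unspiked control. If lysozyme removes the change or the spike reproduces it, it arises during the prep. If only the treated culture changes, with both methods, swap frozen pellets with your collaborators to check for a real difference in the cells.

Meanwhile, I'd adopt lysozyme lysis or the core's protocol, especially before RT-qPCR, where leftover PNA can block your target and mimic knockdown.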